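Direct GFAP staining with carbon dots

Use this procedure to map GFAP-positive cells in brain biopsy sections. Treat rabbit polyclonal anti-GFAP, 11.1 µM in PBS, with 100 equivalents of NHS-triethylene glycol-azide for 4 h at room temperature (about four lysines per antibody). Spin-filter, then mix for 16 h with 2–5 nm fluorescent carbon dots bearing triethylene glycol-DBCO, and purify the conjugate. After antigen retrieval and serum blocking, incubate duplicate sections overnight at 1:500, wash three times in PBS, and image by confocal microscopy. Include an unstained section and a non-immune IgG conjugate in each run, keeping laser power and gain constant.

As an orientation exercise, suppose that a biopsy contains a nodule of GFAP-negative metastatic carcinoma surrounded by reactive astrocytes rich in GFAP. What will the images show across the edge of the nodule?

Let's imagine we got a misleading picture while both controls looked clean. The unstained section checks autofluorescence, and the non-immune conjugate checks sticking by IgG and dots. Neither tells us whether the anti-GFAP survived labelling, so a dead conjugate would give us dark tissue and reassuring controls.

How likely is that? We modify about four lysines out of roughly eighty or more, and most lie away from the binding sites. A 2–5 nm dot could obstruct a nearby site, but each antibody has two, and a polyclonal preparation has no single vulnerable lysine shared by all its binding sites. We would need to lose most of the activity to erase staining of something as abundant as GFAP in reactive astrocytes. Some loss is plausible, but that much is unlikely.

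We could also have too little antibody after purification, which those controls would miss as well. Our starting concentration at 1:500 gives about 22 nM, or 3 µg/mL. Even a severalfold loss leaves a workable amount for an overnight incubation, and the astrocytes themselves serve as an internal positive control.

So as we cross the edge, we should see bright, star-shaped astrocytes and a dense mesh of processes give way fairly abruptly to carcinoma cells at about the non-immune background level. The nodule will look like a dark island with a bright rim, perhaps with a few positive strands of trapped astrocyte processes between the tumour nests.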